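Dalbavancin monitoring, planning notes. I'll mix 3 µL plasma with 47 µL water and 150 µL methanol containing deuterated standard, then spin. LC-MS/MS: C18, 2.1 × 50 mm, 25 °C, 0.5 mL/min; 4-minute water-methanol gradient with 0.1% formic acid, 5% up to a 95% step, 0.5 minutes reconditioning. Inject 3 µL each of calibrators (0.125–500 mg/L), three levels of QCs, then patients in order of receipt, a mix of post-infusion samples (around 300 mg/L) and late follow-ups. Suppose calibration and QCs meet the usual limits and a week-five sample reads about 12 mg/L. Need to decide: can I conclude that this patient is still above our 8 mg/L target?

At face value, yes. A reading of 12 mg/L is well within the calibrated range, and even if it were 15% high, the true concentration would be about 10.4 mg/L.

What could undo this is carryover. Dalbavancin is lipophilic and adsorbs to surfaces, the gradient is short, and the week-five sample could directly follow a post-infusion one. To make a true 8 mg/L read as 12, however, a 300 mg/L sample would have to pass on 4 mg/L, or about 1.3%. Carryover on a working system is usually around a tenth of a percent or less, which would add roughly 0.3 mg/L at most. Even a poor 0.5% would add only 1.5 mg/L. Such amounts would matter near the 0.125 mg/L quantification limit, but leave this patient above target.

The batch also provides its own check, because the QCs follow calibrators reaching 500 mg/L. Carryover of 1.3% from the top calibrator would add about 6.5 mg/L to the next injection, grossly failing any low QC or low calibrator in that position. A problem that large is hard to reconcile with an accepted run.

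The straightforward reading holds. Report about 12 mg/L and conclude that the patient was above the 8 mg/L target at the time of sampling.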